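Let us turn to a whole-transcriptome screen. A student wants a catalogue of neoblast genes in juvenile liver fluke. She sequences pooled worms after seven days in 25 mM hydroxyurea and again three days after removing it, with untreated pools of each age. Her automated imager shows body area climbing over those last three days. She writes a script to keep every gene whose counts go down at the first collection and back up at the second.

That script would probably throw away the genes she wants and enrich her catalogue for growth and stress responses. The imager measures size, and these worms can enlarge while EdU-positive nuclei remain at roughly a seventh of normal. Neoblast transcripts should still be depleted in her second library.

So change the filter. For each gene at each age, divide normalised treated counts by normalised untreated counts. Find nanos and argonaute, and keep genes that fall with them and remain low while they do. Those markers set the expected depth, since read counts need not mirror cell counts. In parallel cultures, give treated and control worms a final 24-hour EdU pulse to see whether proliferation is still suppressed. Then check the best hits by in situ co-localisation.

Remember that the evidence covers just this regimen and a short washout, and the RNA behaviour is a prediction. She may use her down-then-up filter once she has found a dose and schedule after which EdU labelling demonstrably returns.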